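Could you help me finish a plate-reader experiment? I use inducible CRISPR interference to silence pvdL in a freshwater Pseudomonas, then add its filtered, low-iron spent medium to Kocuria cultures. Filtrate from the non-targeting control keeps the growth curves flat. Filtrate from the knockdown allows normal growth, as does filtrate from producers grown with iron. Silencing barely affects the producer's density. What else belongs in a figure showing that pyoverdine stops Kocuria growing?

Add a dose series of purified pyoverdine before putting its name in the caption. Silencing pvdL may also remove another antimicrobial that depends on the pathway. Growing the producer with iron represses the pathway too, so your curves would look the same under either explanation.

Capture the pigment on C18, rinse with water and recover it in 70% acetonitrile. Dry off the solvent and check by HPLC for accompanying metabolites. Measure how much pyoverdine your inhibited wells contain after dilution, and bracket that concentration using the same Kocuria inoculum and broth. Include iron-loaded pigment and solvent wells. A slight delay at the matching dose cannot explain a flat curve.

Also prepare extracts from producers grown in different low-iron media and test them in one assay broth. If some contain ample pyoverdine yet permit growth, the pigment alone is probably insufficient.

Keep your claim if the matching dose arrests growth and activity follows pyoverdine through purification. Until then, write that inhibition requires pvdL expression and low iron, and that the inhibitor is unidentified.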